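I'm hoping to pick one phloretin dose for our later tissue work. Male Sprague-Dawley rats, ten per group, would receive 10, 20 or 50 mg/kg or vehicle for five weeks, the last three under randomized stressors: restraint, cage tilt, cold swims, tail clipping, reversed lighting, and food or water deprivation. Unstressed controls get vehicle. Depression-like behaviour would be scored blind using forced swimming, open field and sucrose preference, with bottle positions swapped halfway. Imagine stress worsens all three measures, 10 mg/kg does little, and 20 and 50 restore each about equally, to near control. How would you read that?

Two of your three measures depend on movement, so I would first consider whether stress impairs physical performance and phloretin restores it. Deprivation can slow weight gain, and restraint or cold swims can leave rats temporarily tired. Acute fatigue and chilling fade over hours, however, and a motor explanation would need a lasting deficit large enough to affect a few minutes of ordinary walking and swimming. It would also have to explain sucrose preference, which is a ratio between two equally accessible bottles and takes very little effort. Weakness might reduce total drinking, but should barely change the choice. Likewise, simple stimulation could increase swimming and exploration without readily restoring preference. Motor effects may contribute, but they are unlikely to account for all three results.

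Phloretin also inhibits glucose transporters, so it might conceivably increase appetite for sugar. For a 300 g rat, 20 mg/kg is about 6 mg, and rapid conjugation should limit sustained exposure to the free compound. Assuming the usual 1% sucrose, drinking 20 mL supplies roughly 0.8 kcal, against a daily intake of roughly 70 to 80 kcal. That is little compensation for any energy loss, and a drug-induced deficit would hardly be expected to normalize activity as well. Body weights and total fluid intake, with the same pre-test deprivation in every group, would reveal a substantial effect of this kind.

I would read the pattern as phloretin protecting against stress-induced depression-like behaviour, with the response rising between 10 and 20 mg/kg and levelling off by 20. The plateau may simply mean that there is little deficit left to correct, so it need not imply saturation of a molecular target. Choose 20 mg/kg for the tissue work, keeping the same route and five-week schedule. It is the lowest tested dose giving near-complete protection, and 50 mg/kg adds two and a half times the dose without evident benefit.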